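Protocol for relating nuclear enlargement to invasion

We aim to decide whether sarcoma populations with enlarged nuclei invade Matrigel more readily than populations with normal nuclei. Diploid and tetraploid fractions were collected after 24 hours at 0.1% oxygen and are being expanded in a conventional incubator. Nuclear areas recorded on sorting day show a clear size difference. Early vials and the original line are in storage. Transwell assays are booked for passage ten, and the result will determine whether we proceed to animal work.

Establish the normal-nucleus comparator from never-hypoxic diploids, matched to the test cultures in passage number. Sorting-day labels may be out of date by passage ten, because exposed diploids can gradually develop nuclei as large as those of their tetraploid siblings. An assay of those two alone could compare two enlarged populations and wrongly dismiss a link with invasion.

Sort both ploidies from the original line, and restart the exposed fractions from early vials so that all four reach passage ten together. Image them every few passages to follow any drift and confirm that the comparator is steady.

On assay day, remeasure nuclear area and DNA content in every fraction. Define enlargement as log2(fraction median area / unexposed diploid median area), and plot it against invasion relative to the same comparator. Keep exposure and passage attached to each result, since similar nuclei need not mean similar behavior. If exposed cells that remain diploid are wanted, assay an early vial with verified ploidy and its own matched control.

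Late enlargement has little evidence behind it so far, so let these measurements decide how each population is classified.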